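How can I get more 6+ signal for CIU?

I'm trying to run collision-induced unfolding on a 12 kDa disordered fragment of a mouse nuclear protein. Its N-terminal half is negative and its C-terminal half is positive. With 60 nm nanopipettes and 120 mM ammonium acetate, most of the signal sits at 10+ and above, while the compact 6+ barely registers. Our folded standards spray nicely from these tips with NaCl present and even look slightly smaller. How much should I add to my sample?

**Best answer:** Add none, and bring the ammonium acetate down to roughly 20 mM.

Your standards have a fold holding them together. Your fragment probably stays compact because its halves attract, and dissolved ions shield them from each other. Adding NaCl would push even more signal into extended, high-charge ions. The sodium that sticks during spraying barely changes their size.

Your current buffer already causes this problem. Work out I = ½Σcᵢzᵢ² from every ion's concentration and charge, and you'll find you're at 120 mM before adding anything.

Run both acetate concentrations in replicate without changing tip size or your soft source conditions. Don't judge by the 6+ mobility trace alone, because it can look unchanged while its population moves elsewhere. Area-normalise each charge state's CCS distribution, multiply by its fraction of total intensity, and sum. Use 6+ if it comes out both strong and compact.

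This has only been established for one protein, without unfolding curves. Run a similarly sized folded standard alongside yours as a check. It shouldn't expand in the stronger buffer.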